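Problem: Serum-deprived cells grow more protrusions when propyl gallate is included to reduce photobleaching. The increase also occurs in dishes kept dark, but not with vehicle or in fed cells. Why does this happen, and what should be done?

Propyl gallate is most likely supplying hydrogen peroxide, which stimulates protrusion. Although an antioxidant, it can mimic superoxide dismutase. The probable route is that starved cells release superoxide, which crosses membranes poorly, and propyl gallate converts it to peroxide, which enters and signals. Fed cells would supply little superoxide, although albumin could also bind the compound and mask its effect. Gallates can also oxidise in culture medium and generate peroxide, which is buffered by serum. The dark dishes exclude protection from phototoxicity, and the vehicle control excludes the solvent.

Other causes are less likely. Propyl gallate inhibits lipoxygenases and chelates iron, either of which can alter signalling to actin. It might also relieve oxidative stress that had suppressed protrusion.

The practical fix is to leave it out of live experiments, because it changes the behaviour being measured. Repeat key comparisons of starved and fed cells without it, since the bias affects only one group. Reduce bleaching with lower excitation, fewer frames, 2 × 2 binning, a more stable fluorophore and, for GFP, riboflavin-free imaging medium. Other antioxidants are best avoided because they can suppress oxidant-driven protrusion. If an additive is essential, try 0.1 to 0.5 mM Trolox, but validate it in starved cells first.

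To check the mechanism in your cells, run one experiment under starvation in the dark. Compare vehicle, fresh propyl gallate, Trolox, and catalase (about 200 U/mL) with and without propyl gallate, keeping fed cells as a reference. If catalase abolishes the increase and heat-inactivated enzyme does not, extracellular peroxide is responsible, by either route. Also test whether peroxide induces protrusions in fed cells, starting at 0.2 mM for two hours and titrating to a nontoxic dose, and confirm that your catalase blocks this. If the propyl gallate increase survives catalase and Trolox reproduces it, relief of oxidative stress is likely. If neither has an effect, try 50 to 100 µM deferoxamine to test iron chelation, followed by a lipoxygenase inhibitor.

Take a short phase-contrast movie as well. Retraction fibres left by a shrinking cell look much like new protrusions in still images, and would point to toxicity in the more vulnerable starved cells.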